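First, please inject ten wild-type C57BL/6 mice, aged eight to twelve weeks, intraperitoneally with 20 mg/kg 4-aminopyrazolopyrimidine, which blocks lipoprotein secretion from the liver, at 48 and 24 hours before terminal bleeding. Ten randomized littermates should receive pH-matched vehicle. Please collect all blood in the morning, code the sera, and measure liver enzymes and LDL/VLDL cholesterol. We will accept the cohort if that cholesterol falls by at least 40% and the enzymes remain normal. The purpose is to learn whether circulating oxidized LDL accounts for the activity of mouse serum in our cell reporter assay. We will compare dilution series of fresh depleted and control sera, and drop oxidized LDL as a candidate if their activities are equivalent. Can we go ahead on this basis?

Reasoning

Liver injury from 4-aminopyrazolopyrimidine could release substances that affect a reporter, but the short course and the requirement for normal enzymes make major injury an unlikely explanation in an accepted cohort. Handling and sampling are also reasonably controlled. Randomized littermates, matched vehicle, morning collection and coding limit systematic differences, while fresh serum limits oxidation during storage.

A saturated reporter could hide partial depletion, though the dilution series addresses this. If the active substance fell by 40%, the curve would shift about 1.7-fold, which ten mice per group should have a reasonable chance of resolving on its steep portion.

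That calculation assumes that oxidized LDL falls in step with LDL/VLDL cholesterol, and nothing in the acceptance criteria establishes this. The drug reduces the supply of new lipoprotein. Oxidized LDL is a very small fraction of the total, and its concentration also depends on oxidation rate, return from tissues and clearance by scavenger receptors. If bulk LDL fell to 60% while the oxidized share rose from, say, 1% to 1.7%, the amount of oxidized LDL would be unchanged. Such a shift is plausible when fresh particles stop replacing older ones and lipid accumulates in the liver, and it need not raise liver enzymes. The cohort could therefore pass both checks and yield equivalent sera even if oxidized LDL caused all of the activity. The correct candidate would then be discarded without ever having been depleted.

The work should not go ahead under the present decision rule. Keep the animal protocol, but measure oxidized LDL directly in the same coded sera, per volume of serum and with an assay suitable for mouse samples. Drop the candidate only if it has fallen substantially and the reporter comparison is precise enough to exclude a corresponding shift. Whether the drug will spare oxidized LDL is uncertain, but it is quite clear that cholesterol alone cannot show its removal. Without a measured fall, equal activity is inconclusive.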